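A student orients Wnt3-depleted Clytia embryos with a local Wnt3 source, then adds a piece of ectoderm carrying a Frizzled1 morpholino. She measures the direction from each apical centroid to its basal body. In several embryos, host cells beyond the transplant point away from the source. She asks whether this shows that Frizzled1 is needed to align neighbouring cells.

Each measured direction arises from cues relayed between cells. Cells point towards Wnt3, but can also point away from an incompletely integrated graft, regardless of knockdown. Behind the graft these cues conflict, so reversal there cannot establish gene function. She must therefore score integration first, from three-dimensional actin images, separating protrusions, rosettes and borders ringed by elongated cells. She then compares flush grafts with matched controls, far enough from Wnt3 to avoid masking. A radial cue also turns lateral neighbours, whereas core polarity knockdowns, on limited evidence, spare them. The flanks thus provide her cross-check.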